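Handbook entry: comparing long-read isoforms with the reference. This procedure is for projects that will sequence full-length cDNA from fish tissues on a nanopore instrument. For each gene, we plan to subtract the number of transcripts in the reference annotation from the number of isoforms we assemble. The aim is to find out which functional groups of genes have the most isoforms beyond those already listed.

Check whether the reference counts stop at a ceiling before subtracting anything.

1. Tabulate distinct transcript IDs per gene in the complete, unfiltered reference GTF. Filtering to your tissue can disguise where the counts end.
2. Look for an abrupt stop or a pile-up at the maximum. Ensembl's Atlantic salmon Ssal_v3.1 annotation, release 112, stops at ten, which is a reason to inspect other references too. A tail that thins smoothly to a few isolated high values needs no special handling.
3. Follow up a suspicious maximum by looking for a limit in the pipeline documentation or for extra transcripts in an independent annotation such as RefSeq. The counts alone cannot tell you why they end.
4. Read a ceiling value as "this many or more". Fourteen assembled isoforms against a ceiling of ten gives an excess of four, but that need not reflect unusual splicing in your tissue.
5. Keep ceiling genes in the plots and mark them, because a group rich in them could rank highly through the reference alone. Report each group's fraction at the ceiling beside its excess.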